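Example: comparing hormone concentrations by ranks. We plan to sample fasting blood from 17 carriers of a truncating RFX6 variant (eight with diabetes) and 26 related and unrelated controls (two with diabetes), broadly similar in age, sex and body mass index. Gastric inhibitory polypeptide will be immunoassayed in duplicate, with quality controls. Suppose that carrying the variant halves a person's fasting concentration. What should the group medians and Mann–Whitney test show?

Halving each carrier's concentration shifts the distribution down by 0.69 on the natural logarithmic scale. How clearly ranks reveal this depends on variation between people. Taking a rough log standard deviation of 0.5–0.8, a randomly chosen carrier would fall below a randomly chosen control about 73–84% of the time.

The groups differ in diabetes prevalence, at 47% against 8%, which could affect GIP independently of genotype. With that gap of about 40 percentage points, diabetes would have to raise fasting GIP roughly sixfold to cancel a halving, or lower it as much to mimic one. Fasting GIP is generally similar or modestly higher in diabetes, so slight attenuation is the most that is likely. Individual matching is unnecessary for this test, and age, sex and body mass index are already similar. Comparing the nine carriers and 24 controls without diabetes provides a useful check.

Relatives are not fully independent, making the nominal P value approximate. However, having relatives in both groups also balances family background, and ordinary familial resemblance is unlikely to obscure a twofold effect.

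The carrier median should therefore be about half the control median, with overlapping individual values. Of the 442 carrier–control pairs, roughly 70–120 should have the carrier higher, giving a U in that range against a null expectation of 221. This corresponds to a two-sided P of roughly 0.0002–0.01. A significant reduction is the likely result, although an unusually variable sample could miss it.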